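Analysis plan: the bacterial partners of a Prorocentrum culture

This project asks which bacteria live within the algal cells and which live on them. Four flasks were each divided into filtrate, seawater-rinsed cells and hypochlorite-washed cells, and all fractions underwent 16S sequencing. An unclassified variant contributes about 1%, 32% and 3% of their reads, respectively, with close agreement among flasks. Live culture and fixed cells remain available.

Association will be judged by comparing rinsed cells with filtrate. Until it has been imaged, the variant will be described as follows: "It is closely associated, at 32% of reads after rinsing and 3% after hypochlorite, and its location is unresolved. The decrease is compatible with surface attachment, an intracellular bacterium with an extracellular stage, or loss of internal DNA during treatment."

We will not call it predominantly external, because true endosymbionts can show a decrease of this size, and would do so in every flask. No internal proportion or correction factor will be calculated. The supporting evidence is narrow, and internal DNA damage remains a hypothesis.

Location will be investigated in three steps.

1. We will place the variant phylogenetically to look for obligately intracellular relatives, and screen for alternative hosts by 18S sequencing.
2. We will perform taxon-specific fluorescence in situ hybridization alongside an antisense control, examining many cells across the growth curve.
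3. We will distinguish internal from wall-bound signal in orthogonal confocal sections, with confirmation by transmission electron microscopy where feasible.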